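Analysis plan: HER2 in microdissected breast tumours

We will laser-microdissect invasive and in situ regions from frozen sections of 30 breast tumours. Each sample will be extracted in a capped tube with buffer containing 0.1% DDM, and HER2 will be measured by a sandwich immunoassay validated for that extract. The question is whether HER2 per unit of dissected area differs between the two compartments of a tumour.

DDM depresses protein and peptide identifications when microdissected FFPE tissue is digested in droplets hanging from Teflon and loaded onto Evotips, an effect that varies among laboratories and warrants a local check in that workflow. Our measurement is a validated immunoassay of tube extracts, with no suspended droplet, C18 clean-up or LC-MS for the detergent to upset.

Extraction will therefore retain 0.1% DDM. We will read concentrations from standards in the same buffer, normalise to dissected area, and compare compartments by a paired t-test on log-transformed values.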